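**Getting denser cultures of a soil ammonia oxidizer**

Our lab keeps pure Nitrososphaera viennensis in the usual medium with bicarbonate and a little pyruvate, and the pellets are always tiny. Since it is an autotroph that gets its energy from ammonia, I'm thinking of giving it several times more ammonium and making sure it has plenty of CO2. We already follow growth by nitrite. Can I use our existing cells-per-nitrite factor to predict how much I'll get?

You can use it as a forecast, provided you increase the pyruvate too. Its job is to remove peroxide, and the reaction destroys it, so even an autotroph needs more as it oxidizes more ammonia. Extra CO2 cannot replace it.

Total every ammonium addition and give at least half as many moles of pyruvate. For example, 6 mM ammonium needs 3 mM. This is a practical recipe with thin evidence behind it, so verify it in your own bottles. Keep an eye on purity as well, because many bacteria grow on pyruvate.

Your usual assay would hide a shortage. The population can stop expanding while the existing cells keep turning out nitrite, and your factor then exaggerates the harvest more each day.

Check the factor early by dividing cells gained by nitrite gained, then keep taking counts right through the run. Flat counts with climbing nitrite are your cue to bring pyruvate back up to the ratio immediately and recount. If you have to harvest such a culture uncounted, assume it is no denser than at your last count.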